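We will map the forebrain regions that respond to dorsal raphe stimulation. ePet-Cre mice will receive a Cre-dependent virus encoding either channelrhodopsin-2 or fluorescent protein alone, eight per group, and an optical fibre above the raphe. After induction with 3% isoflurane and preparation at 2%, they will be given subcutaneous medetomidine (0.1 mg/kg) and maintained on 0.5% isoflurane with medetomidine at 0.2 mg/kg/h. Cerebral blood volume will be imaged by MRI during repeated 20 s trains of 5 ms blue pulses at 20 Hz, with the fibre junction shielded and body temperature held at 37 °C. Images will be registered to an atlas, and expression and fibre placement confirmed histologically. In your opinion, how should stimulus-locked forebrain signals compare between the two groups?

The groups share surgery, viral expression, anaesthesia and illumination, so their difference should isolate channelrhodopsin activation. The 10% duty cycle limits heating, shielding limits visual stimulation, and the controls will reveal any remainder.

Isoflurane can lower the excitability of serotonin neurons, but to erase the contrast it would have to stop light from driving spikes. That is unlikely here. The higher preparation doses largely wash out over minutes, and 0.5% is only roughly a third of the concentration needed for surgical anaesthesia. Channelrhodopsin remains functional under isoflurane and depolarises cells directly, with currents that ordinarily overcome modest inhibition. Sedation may affect response size, but this light combined regimen is well suited to preserving haemodynamic responses.

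The channelrhodopsin group should therefore show reproducible, stimulus-locked blood volume changes in raphe targets such as cortex, hippocampus and striatum. Decreases are more likely to predominate, given serotonin's inhibitory and vasoconstrictor actions. Mice expressing fluorescent protein alone should show little or no stimulus-locked forebrain signal.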